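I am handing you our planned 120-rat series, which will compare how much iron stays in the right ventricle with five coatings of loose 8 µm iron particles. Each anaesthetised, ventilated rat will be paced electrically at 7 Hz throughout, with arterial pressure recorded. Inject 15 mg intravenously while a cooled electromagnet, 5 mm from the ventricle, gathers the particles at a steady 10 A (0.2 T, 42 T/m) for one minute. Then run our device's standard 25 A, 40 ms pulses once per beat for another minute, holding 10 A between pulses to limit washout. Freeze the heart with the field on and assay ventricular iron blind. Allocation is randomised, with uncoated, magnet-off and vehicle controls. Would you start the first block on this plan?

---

Magnetic capture normally treats the tissue as a passive container, so I should check that a beating rat ventricle qualifies. Could the iron plug it? Fifteen milligrams is about two microlitres of solid, perhaps four when packed, which is small beside the cavity. Coil heating is addressed by cooling, and freezing with the field on prevents release during collection.

The force is less negligible. Taking iron's magnetisation here as roughly 60 to 200 ampere square metres per kilogram, the whole dose would feel about 0.04 to 0.1 newtons at 42 T/m. At 25 A, if the field scales with current, that becomes roughly 0.2 to 0.3 newtons. Even partial capture means several grams of weight pressing rhythmically on a thin wall. I know that a local mechanical push can trigger a heartbeat, so these pulses could act as a pacemaker. In a freely beating heart, coatings that captured more iron might then change the rate, and with it their own washout.

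But these hearts are electrically paced at 7 Hz throughout, with one magnetic pulse per beat. There is no competing frequency, and every coating gets the same rate. What remains is phase. The cycle lasts 143 milliseconds, and a push late in diastole could excite the ventricle ahead of the electrical stimulus. A 40 millisecond pulse starting just after ventricular activation should fall largely within the rat's refractory period. That requires only a trigger setting.

Could the steady pull impair pumping enough to favour retention? It might, but it draws a small deposit towards the near wall rather than across the lumen, and a serious fall in output would appear in the arterial pressure already being recorded. I see no reason for a separate pilot. Native iron and nonmagnetic lodging are covered by the vehicle and magnet-off groups, while randomisation and blind assay protect the comparison.

I am reasonably confident that this measures what it intends to. Yes, I would start the first block, with each magnet pulse timed to begin just after the paced ventricular activation.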